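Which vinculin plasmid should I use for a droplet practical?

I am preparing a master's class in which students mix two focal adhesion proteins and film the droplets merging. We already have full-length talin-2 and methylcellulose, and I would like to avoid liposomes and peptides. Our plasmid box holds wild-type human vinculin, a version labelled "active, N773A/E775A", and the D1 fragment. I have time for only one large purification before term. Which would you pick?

Best answer: Two separate contacts hold vinculin's head to its tail, and closed talin-2 forms essentially no droplets with it while either is intact. So I would pick none of those as they stand. Your "active" version loosens just one contact. D1 binds talin but produces no droplets, probably because it cannot bridge talin dimers.

Take the N773A/E775A plasmid and add K944Q, R945Q and K1061Q, keeping the protein full length. Spend your purification on that.

Combine it with dimeric talin-2 before diluting into 10 mM imidazole (pH 7.5), 50 mM KCl, 1 mM each of MgCl2, EGTA and DTT, 0.2 mM ATP, 0.25% methylcellulose (4000 cP) and an oxygen scavenger. Allow for salt from the stocks.

Rehearse with 1 to 6 µM of each protein, looking after an hour at room temperature, and use total droplet volume to pick the class concentration. That range is only a guess. Stay close to this buffer, because the mutation requirement is established only for low-salt, crowded mixtures.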